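In living C. elegans, losing the clathrin adaptor AP-2 dims a "cell-surface" reporter in which a secreted, GFP-fused nanobody binds an extracellular tag on the receptor DMA-1 in PVD neurons. Overall green signal falls, as do puncta in the axon initial segment. Losing caveolins has neither effect. Expecting blocked endocytosis to brighten such a reporter could therefore make you miss an uptake defect.

The likely explanation is that nanobody enters with the receptor and builds an internal pool that supplies most of the signal. Directly tagged receptor does overlap with late endosomes. However, lifelong AP-2 loss could instead reduce expression, surface delivery or nanobody supply, and some puncta could be surface clusters.

1. Add a cytoplasmic red tag to distinguish biosynthetic receptor (red only) from receptor that is, or once was, on the surface (red and green).

2. Check which pool supplies the green. Image wild type, AP-2 mutants and controls lacking the extracellular tag identically, with the late-endosome marker RAB-7 in a third color. Sum punctate and diffuse green separately. If much is endosomal, don't read brightness as surface abundance. Green outside RAB-7 compartments may still be internal. Also compare red signal, cell-body retention and nanobody secretion. If mutants make or deliver less receptor or nanobody, dimming can't be assigned to uptake. Otherwise, selective loss of endosomal green supports reduced uptake.

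3. For an acute block, temperature-sensitive dynamin at 32°C for 4 hours is workable, with wild type treated in parallel. This removes directly tagged DMA-1 puncta from the axon initial segment. However, mostly surface-derived dendritic vesicles show no obvious reduction after 5 hours at 30°C. Both observations are largely qualitative, and why they differ is unknown, so count each region separately. In Drosophila cells, GPI-anchored GFP uptake continues despite dynamin inhibition. Loss of puncta supports an endocytic origin, but persistence does not exclude it. If puncta persist, verify the block, then use the two-color reporter, endosome markers and another perturbation, such as AP-2 loss. Even AP-2 mutants retain moving dendritic DMA-1 vesicles of unknown origin.

4. Assess receptor distribution with an endogenous tag, because overexpression sends DMA-1 into the axon.

The dimming is known for one reporter in one neuron type under chronic AP-2 loss. It isn't established for acute blocks or other receptors, cells or species.

Brightness does report surface receptor when you label and wash intact cells at 4°C, or measure the extracellular pHluorin signal quenched by a brief pulse of membrane-impermeant acid. If you need current surface abundance, use such an assay unless independent evidence places your reporter's signal mostly on the plasma membrane, with equal labeling, in every condition.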